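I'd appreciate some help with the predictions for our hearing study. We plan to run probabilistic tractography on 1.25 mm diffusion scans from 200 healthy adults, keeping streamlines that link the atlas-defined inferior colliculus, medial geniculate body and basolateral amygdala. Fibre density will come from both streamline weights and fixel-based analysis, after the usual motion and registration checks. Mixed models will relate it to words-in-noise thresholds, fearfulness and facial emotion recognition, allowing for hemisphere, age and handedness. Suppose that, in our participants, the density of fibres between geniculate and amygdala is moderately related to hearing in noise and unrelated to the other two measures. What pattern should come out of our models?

The quantity of interest begins as axons between geniculate and amygdala, whose density is assumed to relate to hearing in noise. These axons contribute to the diffusion signal, which is separated into fibre populations within each voxel. Crossing fibres can largely be distinguished, but parallel neighbours are pooled with the tract. This dilutes the measurement. To create a false link with fearfulness or emotion recognition, those neighbours would have to contribute heavily and relate to those traits themselves, and nothing given suggests that.

Tracking then keeps only streamlines that also reach the inferior colliculus. This could leave behind many geniculate–amygdala streamlines and produce a sparse, unrepresentative subset. To change the pattern, however, the survivors would have to follow a different bundle or be so few that noise dominated. The collicular leg is short and follows a well-defined brachium, and the requirement mostly selects streamlines from the same onward corridor. Summed weights will become smaller and noisier, but fixel density comes from the local diffusion signal and depends little on streamline count once that corridor is located. Averaging in the collicular leg adds some dilution, which examining the geniculate–amygdala segment alone would reveal.

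At the modelling stage, 200 participants give about 80% power for a correlation of 0.2. As a rough illustration, a true correlation of 0.35 attenuated to 0.25 would usually be detected. Measurement loss would have to approach half the effect before a miss became a substantial risk.

The models should therefore show a modest association between fibre density and words-in-noise thresholds after adjustment for hemisphere, age and handedness. If denser fibres accompany better hearing, the coefficient will be negative, since lower thresholds mean better performance. Both density measures should agree in direction, with streamline weights probably noisier. Coefficients for fearfulness and facial emotion recognition should lie near zero, and there is no reason to predict a hemisphere interaction.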